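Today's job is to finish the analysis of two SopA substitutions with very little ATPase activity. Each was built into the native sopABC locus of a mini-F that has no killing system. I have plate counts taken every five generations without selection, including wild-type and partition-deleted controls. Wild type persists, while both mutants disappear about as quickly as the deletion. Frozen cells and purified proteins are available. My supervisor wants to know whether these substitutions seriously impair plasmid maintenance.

A plasmid that expresses its partition genes beside its own centromere can stay stable despite a considerable biochemical defect. That matters when a mutant looks nearly wild type, or when several mildly affected alleles need ranking. In those cases I would also supply the operon from a separate low-copy vector to a centromere-only plasmid.

My two mutants already disappear about as fast as the deletion. Nothing is being hidden, and the partition-free rate leaves essentially no room for a sensitized assay to enlarge the effect. I will use the existing constructs and counts.

1. I will convert the counts to plasmid-bearing fractions and check the generation numbers against the dilution records.

2. I will calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n), with F₀ the starting fraction and Fₙ the fraction after n generations. The early samples matter most, because 5% loss halves the fraction in about fourteen generations and late plates will have few carriers.

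3. I will report each rate and its ratio to wild type, with the deletion alongside. If wild type yielded too few plasmid-free colonies for a reliable rate, I will give the ratio as a lower bound.

4. I will compare protein levels and plasmid copy number across the strains, using cultures grown under selection. A missing protein or a scarce plasmid could also explain rapid loss, and SopA regulates its own promoter.

5. Before blaming ATP hydrolysis specifically, I will check DNA binding, SopB binding and self-association with the purified proteins.

I can tell my supervisor that both substitutions severely impair maintenance in the native arrangement, with the mechanism awaiting those checks. I will not rank one above the other, since both are at the ceiling, and I see no reason to build a second plasmid.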